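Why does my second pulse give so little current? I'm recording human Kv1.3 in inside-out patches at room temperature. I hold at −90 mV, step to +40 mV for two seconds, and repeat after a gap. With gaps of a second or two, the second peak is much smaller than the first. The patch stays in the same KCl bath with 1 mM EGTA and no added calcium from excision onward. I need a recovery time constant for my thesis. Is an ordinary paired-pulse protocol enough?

Your channels inactivate on a voltage step while the cytoplasmic face stays in EGTA, so Ca²⁺ is not what drives them into that state. An ordinary paired-pulse protocol is the right choice.

Residual Ca²⁺ becomes a concern when Ca²⁺ binding itself promotes inactivation. The inactivated state must then bind it more tightly, and even the nanomolar amount left by EGTA can prevent recovery. Human TRPM2 appears to behave this way and needs a CDTA wash to recover partly. You never apply Ca²⁺, and Kv1.3 undergoes C-type inactivation, from which it normally recovers over tens of seconds. Keep your bath and lengthen the gaps.

1. Hold at −90 mV until occasional brief test pulses give a stable peak. Gating can shift after excision, so let that settle first.

2. Apply your two-second step to +40 mV. Record the peak, I₁, and the current remaining at the end, Iend, after subtracting leak.

3. Return to −90 mV for a chosen gap, then step to +40 mV again and record the peak, I₂. Use gaps from about half a second to 90 seconds, in shuffled order.

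4. Rest for at least a minute between pairs, and longer if I₁ has not returned to its starting size. Otherwise inactivation accumulates from one pair to the next.

5. Calculate fractional recovery as (I₂ − Iend) / (I₁ − Iend). This accounts for channels that never inactivated during the first step.

6. Fit the values with A × (1 − exp(−t/τ)), where t is the gap. Add a second component only if the residuals clearly call for one.

Report τ and the plateau A for each patch, along with the holding potential, temperature and external K⁺, since all three affect recovery. If I₁ declines steadily despite long rests, treat that as rundown and repeat on a more stable patch.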